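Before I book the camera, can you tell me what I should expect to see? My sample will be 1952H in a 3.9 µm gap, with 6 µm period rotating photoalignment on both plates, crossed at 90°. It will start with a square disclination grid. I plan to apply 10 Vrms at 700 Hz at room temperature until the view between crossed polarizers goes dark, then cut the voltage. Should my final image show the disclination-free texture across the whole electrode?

You may well see part of the grid again. The dark view shows that the bulk director is upright, but it doesn't tell you what will form after switch-off. An energy barrier probably protects the grid, with some of its structure surviving the reorientation. Amplitude affects the outcome, but don't count on 10 Vrms making it reliable.

I would change the plan as follows. Check that 5 kHz and 1 kHz lie on opposite sides of the crossover at your sample temperature, allowing for heating. It is 1.74 kHz at 20 °C. Sweep from the higher frequency to the lower at 8 Vrms, hold there, and then cut the voltage. Give the switching tens of seconds.

With that complete sequence, expect a stable, mostly disclination-free texture, possibly with some remaining defects. It shows dark, winding bands between crossed polarizers, which are not disclinations.

Should grid patches persist, confirm that you crossed the crossover, then try slowing the sweep or raising the voltage. Take your final images after relaxation at zero field, and include one without polarizers to reveal faint lines.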